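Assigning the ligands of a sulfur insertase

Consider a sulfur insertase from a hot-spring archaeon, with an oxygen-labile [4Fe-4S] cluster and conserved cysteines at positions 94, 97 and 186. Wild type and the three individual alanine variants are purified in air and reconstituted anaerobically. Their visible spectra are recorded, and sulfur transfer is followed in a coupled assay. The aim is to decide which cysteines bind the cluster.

A quick reading could reject all three true ligands because none seems essential. After reconstitution, a protein lacking one ligand may absorb almost like wild type and retain around two-thirds of its activity, probably because abundant iron and sulfide fill the weakened site.

The more revealing spectrum is taken immediately after purification, with air exposure matched. Calculate relative occupancy as (A410/A280 of variant)/(A410/A280 of wild type). A single variant may give only about one-half at this stage. Repeat after identical reconstitution and desalting to see whether the gap closes.

Next, replace the cysteines in every pair and all together. Compare activities at equal protein loading, within the linear range for enzyme and time, with enough replicates to resolve a 30% decrease. A deepening loss across the series supports ligation, provided the proteins remain folded. The reconstituted triple serves as the candidate cluster-free control and reveals nonspecific absorbance. Establish cluster type by EPR and iron and sulfide analysis.

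These magnitudes rest on sparse evidence. Many enzymes cannot spare even one ligand, so begin with a pilot assay.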